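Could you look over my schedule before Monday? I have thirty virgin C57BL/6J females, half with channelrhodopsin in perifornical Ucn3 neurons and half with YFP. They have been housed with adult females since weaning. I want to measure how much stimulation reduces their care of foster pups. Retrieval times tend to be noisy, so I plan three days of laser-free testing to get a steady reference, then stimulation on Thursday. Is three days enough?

Please drop those reference days, because they could erase your effect. Each test teaches parenting, and even one unstimulated first encounter can leave a virgin parental despite later Ucn3 stimulation. By Thursday, susceptible females could look resistant.

1. Habituate them to the room and tether with no pups present.
2. Run laser ON on Monday, OFF on Tuesday and ON on Wednesday. Give the YFP females the same order and light.
3. Place two pups, one to four days old, opposite the home-cage nest. Allow five minutes from first snout contact, then remove them. Stop at once if one is bitten.
4. Score pups retrieved, retrieval latency, nest time with pups and investigation bout length. Keep non-retrievers, with censored latencies.
5. Test the group-by-session interaction.

Expect controls to improve steadily and stimulated females to fall back on Wednesday. Monday may show little, so carry on regardless. Compare the groups on Tuesday too, since lingering suppression would shrink the contrast. The evidence on order comes from few animals, and this schedule cannot distinguish acute from cumulative effects.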